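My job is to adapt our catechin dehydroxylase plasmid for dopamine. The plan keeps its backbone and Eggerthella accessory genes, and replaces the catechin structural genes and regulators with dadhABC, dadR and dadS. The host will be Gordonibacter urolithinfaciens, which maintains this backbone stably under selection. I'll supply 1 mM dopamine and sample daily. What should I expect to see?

Plasmid loss isn't a serious worry, given that the backbone is stable in this host. What gives me pause is the assumption that one system's supporting parts will serve another because they are described alike. A shared label identifies a family, but doesn't tell me which partner a protein works with, or whether the set is complete.

I would be asking the catechin helpers to look after the dopamine subunits, whose own neighbours stay in the donor. General reasoning only makes that doubtful, but this particular pairing is known to be inactive. I should expect no m-tyramine, and with accessory genes apparently provided, I could easily blame my copy of dadhA.

The dopamine enzyme needs its own five, dadhD–H, probably because at least some act specifically on it. Nor can I just pick out the plausible ones. The helicase-domain and hypothetical genes are essential, whereas the predicted membrane anchor is not.

I'll propose replacing the entire catechin insert with the entire dopamine-induced cluster and its regulators, dadhA–I plus dadR and dadS. I'll keep the native promoters, sequence the finished plasmid to confirm that all five accessory genes are intact, and judge it by LC–MS/MS detection of m-tyramine against empty vector.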